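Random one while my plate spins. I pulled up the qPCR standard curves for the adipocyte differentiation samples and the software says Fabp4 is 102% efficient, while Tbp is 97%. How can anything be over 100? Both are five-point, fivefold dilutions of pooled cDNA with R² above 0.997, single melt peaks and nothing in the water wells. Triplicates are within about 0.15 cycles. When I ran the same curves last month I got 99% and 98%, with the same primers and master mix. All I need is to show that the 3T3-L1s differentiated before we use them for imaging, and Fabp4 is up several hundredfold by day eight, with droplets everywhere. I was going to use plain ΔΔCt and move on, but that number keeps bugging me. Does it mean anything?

No, it doesn't mean anything here. Those are good curves, and plain ΔΔCt is fine.

The software estimates efficiency from the slope of Ct against log input, so the estimate has error in both directions. Perfect doubling gives a slope of −3.32, while 102% is about −3.27. Across your whole dilution series, that amounts to roughly 0.13 cycles, about the same as your triplicate spread. A tiny, consistent pipetting bias will do that, and moving from 99% to 102% between runs is ordinary variation. The usual acceptable range is 90 to 110%, and you'd only start looking for inhibition or primer dimers if it were repeatedly above that.

Correcting for efficiency would shift your fold change modestly and leave the conclusion untouched. With Fabp4 up several hundredfold and droplets everywhere, your cells have differentiated. Note the efficiencies in your methods and go ahead with the imaging.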